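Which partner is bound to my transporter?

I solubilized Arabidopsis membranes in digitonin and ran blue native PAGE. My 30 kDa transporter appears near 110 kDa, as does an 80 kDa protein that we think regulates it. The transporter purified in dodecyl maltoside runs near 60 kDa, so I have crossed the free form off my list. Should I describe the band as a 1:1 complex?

Your standard and your extract are in different detergents, and only the extract has its full complement of lipids. A small membrane protein can roughly double its apparent mass through bound detergent and lipid while remaining monomeric. Free transporter is therefore still a candidate, however neatly 30 and 80 add up.

First, spike tagged, purified transporter into the extract, ideally from plants lacking the regulator. Alternatively, match the detergent type, detergent concentration and lipid. If it reaches 110 kDa without the regulator, that position is no evidence of binding.

Next, run the regulator alone and a verified reconstituted complex under those conditions, probing full lanes for both proteins. Include native and SDS dilution series of each component to look for self-oligomers. This matters especially with small disordered proteins such as SDHAF4, which can both ladder independently and send real complexes far above their masses.

Claim contact only if migration agrees with co-immunoprecipitation in knockout and complemented lines. These shifts are not consistent across labs, so test yours directly.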